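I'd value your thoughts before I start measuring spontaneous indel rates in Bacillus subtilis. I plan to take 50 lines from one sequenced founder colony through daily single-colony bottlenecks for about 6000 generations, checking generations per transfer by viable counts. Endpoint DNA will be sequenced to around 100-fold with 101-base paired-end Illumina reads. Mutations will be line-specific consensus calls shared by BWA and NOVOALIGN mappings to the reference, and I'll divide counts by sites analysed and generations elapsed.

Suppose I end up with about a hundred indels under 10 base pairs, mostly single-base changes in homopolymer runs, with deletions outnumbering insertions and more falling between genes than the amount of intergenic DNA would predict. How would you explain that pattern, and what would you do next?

I picture one cell landing on fresh agar, dividing quickly, then slowing as its colony becomes crowded, for roughly 25 to 28 generations a day. Whenever its polymerase crosses a homopolymer, the strands can realign out of register. A looped-out template base gives a deletion, and a looped-out new base gives an insertion. Proofreading works poorly in long runs, and mismatch repair misses a few of these loops.

Could hunger late in the day distort this? Some cells will stall or start sporulating, but each is back on fresh medium within hours. Starvation would have to supply a large share of the indels to change my reading, and their concentration in homopolymers fits ordinary replication slippage well.

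I also wonder whether a new mutant survives to be picked. A frameshift in an essential gene ends its lineage, and a severe growth defect makes it scarce in the colony. But even a twofold intergenic enrichment from selection alone would require losing about half of all coding indels. Only around 6% of genes are essential on rich medium, and costs of a percent or so barely matter between bottlenecks. Selection should therefore contribute modestly. Meanwhile, intergenic DNA is richer in long A and T runs, including those at terminators, so it offers more chances to slip per base.

I'd explain your pattern as replication slippage that escapes repair, with a bias towards deletion and an intergenic excess mainly reflecting where the runs lie. Assuming about 4 million callable sites, the rate is roughly 8 × 10⁻¹¹ short indels per site per generation. Next I'd calculate rates by run length and base composition, and see whether the intergenic excess shrinks when matched runs are compared. I'd look for residual selection in the ratio of frameshifts to in-frame events, and confirm a subset of calls by Sanger sequencing alongside the founder.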